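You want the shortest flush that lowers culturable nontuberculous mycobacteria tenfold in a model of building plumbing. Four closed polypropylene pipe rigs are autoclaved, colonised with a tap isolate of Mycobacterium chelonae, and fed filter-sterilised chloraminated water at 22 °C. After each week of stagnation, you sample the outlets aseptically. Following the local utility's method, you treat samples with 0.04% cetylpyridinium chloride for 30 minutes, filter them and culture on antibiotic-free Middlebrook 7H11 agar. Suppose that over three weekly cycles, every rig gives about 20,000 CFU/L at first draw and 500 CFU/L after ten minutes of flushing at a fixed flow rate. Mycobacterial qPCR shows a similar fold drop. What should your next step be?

Going from 20,000 to 500 CFU/L is a fortyfold drop, and you need only tenfold. Ten minutes therefore appears more than sufficient, but two sampling points cannot tell us when the threshold was crossed. Most of the fall might occur as soon as the stagnant water has been displaced.

Is the drop believable? Four rigs agree over three cycles, so chance is an unlikely explanation. Fresh chloramine could keep killing cells in the flushed sample bottles, but that would not promptly remove their DNA, and qPCR falls by a similar amount. Physical washout fits both measurements.

Next, consider the cetylpyridinium chloride. The utility uses it to suppress other organisms that would overgrow the plates. Your rigs were autoclaved, inoculated with one isolate and fed sterile water, so there should be nothing to suppress. Meanwhile, the treatment can kill a substantial share of rapidly growing mycobacteria such as M. chelonae. Your absolute counts may therefore be low.

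Does that spoil your answer? You want a ratio, and losing the same fraction from both samples leaves a ratio unchanged. The danger would be different survival in stagnant and flushed cells, but the agreement with qPCR argues against a large difference. Counts also remain workable, since filtering 100 mL at the target of 2,000 CFU/L gives about 200 colonies, and smaller volumes give fewer. There is no reason to stop and rebuild the assay.

Your next step is a flushing time course after the usual week of stagnation, keeping the flow and culture method unchanged. Sample at first draw, thirty seconds, and one, two, four, six and ten minutes. Choose the earliest time at which every rig falls tenfold and stays there, then confirm it in one further cycle. I am confident the reduction is real, and expect the required flush to be under ten minutes.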